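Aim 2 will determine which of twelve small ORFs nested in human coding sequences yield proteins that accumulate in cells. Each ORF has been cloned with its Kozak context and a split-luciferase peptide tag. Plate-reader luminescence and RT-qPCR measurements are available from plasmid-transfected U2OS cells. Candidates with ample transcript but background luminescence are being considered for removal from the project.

No candidate will be dropped on these readings alone. Ribosomes can bypass an internal ORF stripped of native upstream sequence, whose benefit can exceed the cost of its AUGs. We will retest each negative beside versions carrying its complete native leader, with and without upstream AUGs, keeping 3′ sequences constant. Luminescence will be compared relative to mRNA, and recovered signal must depend on the ORF's start codon. We will use plasmid transfection, because the benefit can diminish with mRNA delivery and invert in lysates. Since supporting evidence is limited, we assume no effect size.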